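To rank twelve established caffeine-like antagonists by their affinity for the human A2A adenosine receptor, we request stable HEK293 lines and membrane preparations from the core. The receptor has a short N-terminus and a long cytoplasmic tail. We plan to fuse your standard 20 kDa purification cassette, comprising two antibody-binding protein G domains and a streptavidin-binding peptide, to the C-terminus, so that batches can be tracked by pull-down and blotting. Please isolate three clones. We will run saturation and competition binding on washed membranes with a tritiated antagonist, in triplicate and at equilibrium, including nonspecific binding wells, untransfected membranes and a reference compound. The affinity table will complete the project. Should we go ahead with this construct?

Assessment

A 20 kDa cassette is a sizeable addition to a receptor of about 45 kDa, so my first concern is whether it could distort the binding site. Caffeine-like antagonists bind within the transmembrane bundle, toward its extracellular side. The cassette would sit across the membrane, at the end of a flexible tail of roughly 120 residues that is dispensable for antagonist binding. I see no plausible route by which it would reshape the pocket and reorder twelve ligands.

It could more easily disturb the tail's interactions with signalling partners. That would matter for agonists, whose apparent affinity depends on G protein coupling. Antagonists are much less sensitive to coupling, and both the tracer and the competitors here are antagonists, so any shift should be small. The reference compound would reveal a substantial departure from normal pharmacology.

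Could the fusion lower expression or hold some receptor inside the cell? Possibly, but membrane preparations include internal membranes, and receptor that fails to fold generally does not bind the tracer. The result would be fewer sites, whereas equilibrium affinity does not depend on site number provided that the tracer is not appreciably depleted. Saturation binding will measure both quantities, and three clones give room to choose a workable expression level. Protein G will also bind antibodies on blots, but that helps with tracking, and the binding assay needs no antibodies.

That leaves background from the cells themselves. HEK293 cells have native adenosine receptors, mainly A2B, but the untransfected membranes and nonspecific wells will show how much binding is unrelated to the construct. Washing removes most endogenous adenosine. Any remainder would compete at the same site for every compound, scaling apparent affinities by a common factor within a preparation and leaving their order intact.

None of these concerns threatens an antagonist affinity ranking, and the project makes no claims about signalling or trafficking. I am confident the construct suits this purpose, so go ahead as planned.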